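A calcium indicator is meant to tell us when neurons fire. Express a slow, sensitive one strongly in the mouse dentate gyrus, however, and the neurons become more excitable, possibly because it buffers their calcium. Weeks later, the animal may have seizures.

Electrical pacing is meant to make cultured heart cells comparable by giving them one rhythm. Yet it can conceal inherited differences in beat duration, probably because each stimulus arrives before the cells' starting voltages have drifted apart. By different routes, both methods help to create what they record. Now take a fungus.

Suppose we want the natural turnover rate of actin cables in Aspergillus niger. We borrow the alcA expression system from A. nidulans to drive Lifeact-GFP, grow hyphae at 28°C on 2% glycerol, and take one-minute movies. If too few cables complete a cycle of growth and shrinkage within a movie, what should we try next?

Notice that we only ever see cables with a reporter bound to them, and a bound reporter can change the kinetics. Lifeact corresponds to the indicator and, like pacing, is imposed on every sample. Longer movies might simply document an artificially slow turnover.

In A. nidulans, Lifeact stabilises cables, and even glycerol supplies enough to make them elongate about six times too slowly. In A. niger, that is a suspicion to test. We can switch off a stimulator and keep recording, but we need some Lifeact to see anything, so we lower the dose.

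Start with the A. nidulans remedy, 2% threonine to induce plus 0.01% glucose to repress, which there gives less expression than glycerol and nearly normal movement. Try several glucose levels around that value. If excess Lifeact is responsible, cables should quicken as they dim. Keep the faintest condition that you can still track.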